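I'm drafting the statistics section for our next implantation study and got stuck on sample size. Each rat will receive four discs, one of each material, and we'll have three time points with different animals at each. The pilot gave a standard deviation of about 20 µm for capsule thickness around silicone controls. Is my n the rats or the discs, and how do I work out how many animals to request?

Your n is the number of rats per time point, with each rat acting as a block. Rotate materials among sites, average measurements within each disc, and fit a mixed model with material, time and their interaction, plus rat as a random effect.

Choose the smallest difference that matters, then power a paired comparison. Assuming similar variability across materials and, conservatively, no correlation within rats, the SD of differences is about 28 µm (20 × √2).

Detecting 20 µm with 80% power at a two-sided alpha of 0.05 takes about 18 rats per time point, while 30 µm takes about 10. Correcting for three comparisons against silicone raises these to roughly 24 and 13. G*Power will calculate your own case.

Add 10% for losses. For 30 µm with correction, request 15 per time point, or 45 rats.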